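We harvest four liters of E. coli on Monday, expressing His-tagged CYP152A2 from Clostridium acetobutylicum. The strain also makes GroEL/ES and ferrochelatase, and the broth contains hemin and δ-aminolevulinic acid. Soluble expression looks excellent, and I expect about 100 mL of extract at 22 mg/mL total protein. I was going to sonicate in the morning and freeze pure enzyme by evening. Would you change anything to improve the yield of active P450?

Yes, finish on Tuesday, and let the extract spend Monday night with hemin. Your culture additions help, yet something like half the P450 may still emerge without its cofactor. Much of that fraction can be filled after lysis, typically giving around one and a half times the holoenzyme even after overnight losses.

On Monday, sonicate in pH 8.0 buffer containing 50 mM sodium phosphate, 300 mM NaCl and 20 mM imidazole. Centrifuge, bring the supernatant to 0.1% (v/v) polyethylenimine, and centrifuge once more. Measure total protein and multiply its mass by 0.02. Your projected 2,200 mg calls for 44 mg hemin. I suggest dripping it in from a fresh solution in dilute NaOH and checking the pH. Incubate for 16 hours, preferably rocking in a dark refrigerator.

On Tuesday, spin away the solids and run Ni-NTA with a 50 mM imidazole wash and 250 mM elution. Desalt into the same phosphate and salt at pH 7.5.

Heme occupancy should approach 75%. This has little testing across the family, so keep a few milliliters hemin-free and compare occupancy and total activity after purification.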